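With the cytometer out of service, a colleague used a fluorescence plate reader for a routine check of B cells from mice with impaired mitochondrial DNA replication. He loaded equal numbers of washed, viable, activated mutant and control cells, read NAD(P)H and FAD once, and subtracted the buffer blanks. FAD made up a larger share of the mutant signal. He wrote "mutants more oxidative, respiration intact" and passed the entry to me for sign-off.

Challenge the cells with oligomycin before drawing that conclusion. Read a baseline, add the drug at a dose titrated around 10 µM, and keep reading at constant temperature until NAD(P)H settles. It should increase in respiring wells. If the mutant wells start with a high FAD/(NAD(P)H+FAD) and scarcely respond, their respiration is probably impaired.

The entry assumes that a respiratory defect must lower this ratio, as a freshly added inhibitor does. Yet B cells with this chronic lesion can go through activation with hardly any of the usual NAD(P)H increase and no loss of FAD. That enlarges FAD's share in cells that consume less oxygen, whether they sit in a well or pass through a flow cell.

The repeat plate also needs resting cells of both genotypes, to reveal any missing increase. Replace the unspecified time in wash buffer with 45–60 minutes in defined media, one containing glucose and one lacking it, and tabulate each channel separately.

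Results elsewhere are mixed, so I would sign only after a direct oxygen measurement supports the interpretation.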